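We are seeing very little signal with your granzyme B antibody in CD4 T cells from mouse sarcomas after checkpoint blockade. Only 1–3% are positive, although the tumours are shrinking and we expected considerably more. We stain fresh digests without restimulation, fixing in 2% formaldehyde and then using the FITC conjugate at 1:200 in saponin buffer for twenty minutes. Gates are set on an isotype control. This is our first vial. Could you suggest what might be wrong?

The likeliest problem is insufficient staining sensitivity. FITC is relatively dim, tumour digests are autofluorescent in that channel, and 1:200 for twenty minutes may be too little antibody. However, 1 to 3% could be real, since tumours can shrink through CD8 killing or CD4 cytokines without many cytotoxic CD4s.

The quickest check is to look at CD8 or NK cells in the same digests, using your existing files if those markers were included. If they are brightly positive, the antibody and permeabilisation are working, and your CD4s probably express little granzyme B. If they are also weak, optimise the stain.

For that, use mouse splenocytes activated for three days with anti-CD3, anti-CD28 and IL-2, whose CD8s should be strongly positive. Confirm that the datasheet lists mouse reactivity and check the recommended amount, as antibodies sold by the test often need about 5 µL per 100 µL, ten times your concentration. Titrate from 1:20 to 1:200, staining about a million cells for 45 to 60 minutes at 4°C in the dark.

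Incomplete permeabilisation is the next possibility. Fix for 15 to 20 minutes, permeabilise for 15 minutes in 0.1 to 0.5% saponin, and keep saponin in both the stain and washes because its effect is reversible. Running a commercial fixation and permeabilisation kit alongside will test your buffers.

Your isotype may also be setting the gate too high. Compare it with a fluorescence-minus-one control and fully stained naive splenic CD4s, using Fc block and a fixable viability dye. Restimulation is unnecessary because granzyme B is stored in granules. Do examine CD44-high, Foxp3-negative CD4s separately, as the total CD4 gate can dilute a positive subset, and consider sampling earlier in regression.

If the controls work but tumour staining remains marginal, an Alexa Fluor 647 or PE conjugate should separate it better. If activated CD8s stay negative throughout the titration, please send us the lot number, storage history and plots so we can investigate the vial and discuss replacement.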